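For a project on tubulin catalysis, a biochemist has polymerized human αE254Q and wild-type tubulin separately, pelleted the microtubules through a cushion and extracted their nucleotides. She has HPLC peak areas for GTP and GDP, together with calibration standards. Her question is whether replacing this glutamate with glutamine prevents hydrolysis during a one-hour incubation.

Every polymerized dimer contributes one permanent GTP and one hydrolyzable nucleotide. If a fraction h of the latter is hydrolyzed, GDP makes up h/2 of the total. Thus h = 2·GDP/(GTP + GDP), using calibrated molar amounts.

Pure αE254Q misleads when its growth or geometry is taken to represent the native cap, which calls for roughly 20% Q with 80% αE254N. Here the substitution itself is the subject, and mixing would confound its effect. She should analyze the pure samples as planned, reading h near zero as blocked hydrolysis.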